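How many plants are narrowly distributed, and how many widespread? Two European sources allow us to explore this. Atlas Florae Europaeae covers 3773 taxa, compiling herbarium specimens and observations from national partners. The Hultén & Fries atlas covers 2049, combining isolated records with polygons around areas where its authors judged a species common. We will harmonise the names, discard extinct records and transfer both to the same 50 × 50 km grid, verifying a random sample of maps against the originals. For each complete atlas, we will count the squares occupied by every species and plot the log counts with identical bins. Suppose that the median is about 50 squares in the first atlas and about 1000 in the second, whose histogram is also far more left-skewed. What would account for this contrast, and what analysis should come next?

Let's ask what a square count responds to: the plant's range, how it was mapped, and whether the species was included at all.

Polygons fill unoccupied squares, while point records miss occupied ones, so method could raise the second median and alter the skew. But we need a twentyfold difference. At 50 km resolution, a common species really occupies most squares within its polygon, and isolated occurrences remain dots in both atlases. We might roughly expect inflation up to twofold, with more in poorly recorded eastern Europe.

Now suppose the methods agreed perfectly. Atlas Florae Europaeae treats selected families across the continent, including many narrow Mediterranean and mountain endemics. Hultén & Fries treats northern European plants, which are mostly widespread postglacial colonists. Their counts would still crowd towards the ceiling set by Europe's area, leaving a long left tail on a log axis.

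So species selection most likely accounts for most of the contrast. Next we should restrict both atlases to their shared species and the same geographical extent, replot the histograms, and compare counts species by species. We expect the distributions to converge substantially, with the remaining paired differences measuring mapping and recording effects.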